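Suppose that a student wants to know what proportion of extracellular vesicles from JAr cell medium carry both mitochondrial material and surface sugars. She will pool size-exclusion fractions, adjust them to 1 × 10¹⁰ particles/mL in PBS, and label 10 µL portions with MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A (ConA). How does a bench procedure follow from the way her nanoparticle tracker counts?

Adding both dyes together would give a proportion falsely near zero. A double positive must register in both channels, so that count cannot exceed the MitoLite count. Co-incubation removes most or all MitoLite positives, despite the different targets. Staining with MitoLite first keeps roughly two thirds or more in each channel.

She should therefore add 1 µL of 1:50 MitoLite, try an hour's wait, then add 1 µL of 480 nM ConA without washing. After two hours altogether, dark and at room temperature, she should dilute to 1 mL and report the proportion with each channel compared against its single stain.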